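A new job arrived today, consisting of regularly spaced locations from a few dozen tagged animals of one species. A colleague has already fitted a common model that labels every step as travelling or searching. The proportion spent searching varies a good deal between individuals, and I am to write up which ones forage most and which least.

I can't rank them yet. With one search state, wide, loose searching can get counted as travel, far more for some animals than others. My low scorers might just search broadly. I'll compare the existing fit with a pooled hidden Markov model containing focused search, broad search and transit, and map both. If the extra state is coherent and leaves transit fast and straight, I'll keep it, sum both search states per animal, and see whether the differences hold. Otherwise two states stand. Without feeding records, it is all putative foraging.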